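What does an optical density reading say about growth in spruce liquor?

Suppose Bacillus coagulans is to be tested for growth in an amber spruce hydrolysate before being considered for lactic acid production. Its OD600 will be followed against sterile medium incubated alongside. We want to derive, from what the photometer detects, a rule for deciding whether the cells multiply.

The amber liquid absorbs too. At low density, against water, culture OD ≈ scattering + color, so

blanked OD ≈ scattering + (culture color − blank color).

Fading therefore hides growth. Clostridium thermocellum can lighten poplar hydrolysate below its blank, judging by negative readings and appearance alone. For spruce, assume neither fading nor matching color.

Accept strong rises, and compare both supernatants against water for flat traces. If the culture's is lighter, or the trace negative, try an estimate untested here: scattering ≈ whole sample − own supernatant. Follow it from time zero in both flasks, and score growth when cell counts confirm a rise.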